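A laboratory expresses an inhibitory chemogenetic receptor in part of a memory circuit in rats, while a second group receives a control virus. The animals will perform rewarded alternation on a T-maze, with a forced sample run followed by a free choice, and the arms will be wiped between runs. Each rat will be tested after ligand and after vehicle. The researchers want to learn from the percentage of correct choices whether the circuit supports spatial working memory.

**1. If accuracy stays normal, is the circuit dispensable?**

Not necessarily. A stationary maze can be solved by room landmarks, direction, or features of the arms, and a partly inhibited rat may get by on whichever it can still use. Wiping reduces odor but leaves each arm's look and feel. Plan a second condition from the outset in which the maze rotates between runs, making all intramaze cues unreliable. Body turns are a lesser concern, since rats use them poorly when picked up.

**2. How is that condition run?**

Place a symmetrical, rotatable cross maze among prominent landmarks. Give about twelve standard sessions of eight trials, and at least four drug-free rotation sessions before testing with rotation.

Block north, start the rat from south, and force it east or west for food. Lift it out and turn the maze 90° or 180°, clockwise or counterclockwise. Balance angle, direction, and sample side, with no value occurring more than twice running. A constant 180° would teach the rat to re-enter the same physical arm.

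Block the arm now pointing north, open both goals, and bait only the room location opposite the sample. Release the rat from the arm now pointing south, and score by room location. Aim for a delay near 10 seconds, with the same delay and handling on standard trials.

**3. How should the outcome be judged?**

Counterbalance ligand and vehicle in both groups, and ideally task order. Confirm similar baseline accuracy and running times, and that controls stay well above 50% with rotation. Test the virus-by-drug interaction in each condition, using Bayes factors to separate sparing from inconclusive data. Claim a rotation-specific deficit only if the three-way interaction with task supports it.

The evidence for this approach is limited, and rotation may simply make the task harder. Directional cues also remain, so it does not isolate landmark use.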